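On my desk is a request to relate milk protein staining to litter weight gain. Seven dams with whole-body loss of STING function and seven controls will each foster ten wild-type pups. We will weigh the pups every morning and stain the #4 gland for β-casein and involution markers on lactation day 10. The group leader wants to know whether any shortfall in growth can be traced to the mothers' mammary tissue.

These data come from two different scales: pup weight reflects all the suckled glands, while a slide shows what sits inside one. In these mutants, #4 stains strongly for β-casein and has normal involution markers even as pups grow poorly. Meanwhile, thoracic #3 is involuted. Bright casein staining therefore cannot assure me that milk reaches the litter.

I need #3 and #4 from all fourteen dams, scored separately for alveolar loss together with elevated pSTAT3 and cleaved caspase-3 and diminished pSTAT5. I will compare genotypes at each site, treating dams as replicates.

Then comes interpretation. Shrinking #3 glands may deprive the pups, or feeble pups may cause the shrinkage, and I lean toward the first being at least part of the story. As for why #3 is singled out, its own developmental signaling and milk backing up behind neglected teats are both candidates. I will record teat use and deaths and replace lost pups.

My decision is to collect both positions and, if only #3 regresses, add a day 1–2 cohort to see which change comes first.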